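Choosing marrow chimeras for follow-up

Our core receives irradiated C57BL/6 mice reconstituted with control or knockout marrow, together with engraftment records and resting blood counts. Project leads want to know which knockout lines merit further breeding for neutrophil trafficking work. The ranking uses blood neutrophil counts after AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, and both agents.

1. **Schedule CXCL1 20 minutes after AMD3100.** This spacing has been tolerated. Simultaneous dosing can rapidly kill mice, including wild-type controls, leaving nothing to rank.
2. Check the schedule in a few chimeras by your intended routes, because the evidence is scant and other laboratories' results are mixed. Agree on humane endpoints, watch continuously after CXCL1, and stop to review dosing if distress appears.
3. Fill unused injection slots with vehicle so that handling cannot bias the ranking.
4. Bleed before dosing and one, two and three hours after the second injection to capture each peak.
5. Initially dilute combination samples twofold more than single-agent samples. Controls should respond roughly additively, reaching 10 to 14 times baseline against about eight with one agent.
6. Divide absolute counts by each animal's baseline, and rank using both measures, because low baselines inflate ratios.
7. Prioritize lines that respond poorly to single agents but strongly to the staggered pair, since this suggests excessive retention. Do not select a line because of deaths after co-injection, which may be unrelated to genotype.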